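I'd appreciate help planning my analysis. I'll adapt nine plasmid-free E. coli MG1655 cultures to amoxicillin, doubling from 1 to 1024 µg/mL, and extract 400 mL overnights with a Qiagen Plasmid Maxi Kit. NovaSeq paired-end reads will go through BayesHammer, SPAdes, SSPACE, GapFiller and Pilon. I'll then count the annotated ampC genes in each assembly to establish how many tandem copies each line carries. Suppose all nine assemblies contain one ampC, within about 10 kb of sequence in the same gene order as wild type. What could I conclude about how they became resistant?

SPAdes builds contigs from overlapping short sequences, and it can separate identical repeats only when reads or read pairs span them. Your fragments will be a few hundred bases long, whereas an amplified unit containing ampC is typically several kilobases. Tandem copies therefore collapse into one sequence with the original internal gene order. Scaffolding, gap filling and polishing with the same reads won't reliably restore them.

One annotated ampC is thus what you would expect whether a line carries one copy or fifty. You could conclude nothing about copy number, and you could not rule out amplification, a common route to amoxicillin resistance in E. coli. If the 10 kb is a separate contig, it may itself be the collapsed repeat unit.

Instead, map the reads to MG1655 and compare depth across ampC with depth over single-copy chromosome. Look for a sharp step in coverage, and for split reads or outward-facing pairs marking new junctions. Call variants too, especially in the ampC promoter and attenuator and in efflux and porin regulators.

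I would also switch to a total genomic DNA extraction. A plasmid kit deliberately removes most chromosomal DNA and could enrich circles excised from an array, distorting the depth ratio. Sequence the ancestor alongside, and confirm copy number by qPCR or digital PCR. Long reads can then establish whether the extra copies are in tandem.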